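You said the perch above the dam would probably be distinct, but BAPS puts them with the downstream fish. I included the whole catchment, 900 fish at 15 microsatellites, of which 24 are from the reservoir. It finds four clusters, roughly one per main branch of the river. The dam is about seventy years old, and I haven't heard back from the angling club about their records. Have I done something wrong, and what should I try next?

Probably not, and my expectation may have been too strong. Seventy years is only about 15 to 25 perch generations, and a large reservoir population drifts very little in that time. With an effective size of 1,000 on each side, you would expect FST of around 0.01 even with complete isolation. BAPS can easily miss that with 24 fish and 15 microsatellites, so sharing a cluster does not show that fish cross the dam.

I would try these in order.

1. Compare the reservoir fish directly with the nearest downstream samples, using pairwise FST with a confidence interval and an exact test of allele frequencies in Genepop. This is quick and more sensitive than clustering. Use undammed site pairs a similar distance apart as your yardstick.

2. Rerun that branch alone, with the downstream fish subsampled to similar numbers. Try clustering groups of individuals by sampling site, with upper bounds of 5 and 10 and about ten repeats each. STRUCTURE with LOCPRIOR and correlated allele frequencies is a good second opinion. If the reservoir separates, cluster all 900 fish by site too. A higher log marginal likelihood than your original run means that search got stuck, as a low bound gives a coarse start that can miss small groups. In that case, raise the bound for individual clustering, into the hundreds if needed, until it matches or beats the site score.

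3. Check where the downstream fish were caught. Young perch wash over dams, so fish from just below the wall may be largely reservoir stock. Repeat the comparison with a site farther down.

4. Simulate your power in POWSIM at FST values of 0.005, 0.01 and 0.02, so that you know what a negative result excludes.

5. If power is poor, aim for about 50 fish on each side, spread across locations and year classes to avoid sampling families. If that remains inconclusive and the answer matters, move to a few thousand SNPs.

You needn't wait for the club, although stocking from downstream could explain the result, and the fisheries authority may hold transfer permits. If the direct tests find nothing despite adequate power, report four clusters corresponding to the main branches, with no detectable differentiation across the dam.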